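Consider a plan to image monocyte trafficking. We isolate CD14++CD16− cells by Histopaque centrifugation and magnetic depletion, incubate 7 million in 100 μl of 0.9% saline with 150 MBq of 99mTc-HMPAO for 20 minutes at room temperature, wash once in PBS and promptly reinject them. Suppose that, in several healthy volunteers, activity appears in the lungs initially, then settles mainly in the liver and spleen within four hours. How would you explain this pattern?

Let's walk through what these cells have met. Histopaque, centrifugation, plastic and plasma-free saline can all mildly activate monocytes, making them stiffer and stickier. Magnetic depletion leaves the wanted cells largely free of beads, and the saline exposure is brief. We might therefore lengthen their first passage through the lungs, but serious activation or clumping should give persistent or patchy lung activity. Here the activity moves on.

Then we add the label. Could it kill the cells or stop them migrating? If roughly a third to a half binds, we have about 7 to 10 Bq per cell, a heavy load that could matter over longer periods. But monocytes are not dividing, the dose accumulates over hours, and adhesion and movement are much more radiation-resistant than proliferation. To explain the images, damage would have to disable most cells almost immediately. That is unlikely after a short, room-temperature labelling and prompt reinjection. Damaged cells do also reach the liver and spleen, so the images cannot prove full function, but we need no damage to produce this pattern.

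Finally, one wash leaves a little free activity, and some technetium elutes from cells. We would expect that mainly in the kidneys, bladder, gallbladder and bowel, or in the thyroid and stomach for pertechnetate. It would not account for strong splenic uptake.

We are most likely seeing the normal distribution of reinjected monocytes. The lungs are the first capillary bed they meet, and these large cells must deform to pass through, so they are held up temporarily, probably a little longer because of handling. They then redistribute to the liver sinusoids and splenic pool, with some going to marrow. In healthy volunteers there is no inflamed site to draw them elsewhere, so this is the baseline against which we would judge focal recruitment in patients.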